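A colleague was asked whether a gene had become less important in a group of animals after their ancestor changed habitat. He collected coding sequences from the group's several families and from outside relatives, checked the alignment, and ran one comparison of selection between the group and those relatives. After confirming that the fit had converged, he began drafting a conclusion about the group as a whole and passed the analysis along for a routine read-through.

Most analysts would begin with this same whole-clade comparison, but it cannot yet support his conclusion. In RELAX, it assigns every family a common K, which indicates intensified selection above 1 and relaxed selection below 1. One influential family can set the direction and make it significant while another in the same habitat has moved the opposite way. Convergence offers no protection against this.

I recommend one further run per family, with the groups settled beforehand and none reduced to a few short branches. Each test set should include the family's internal branches. He should declare the same outside reference in every run, leave the remaining families unlabelled, and adjust the p-values for the number of tests.

He should then set the K estimates side by side. Agreement in direction would let his draft stand. Disagreement calls for family-level conclusions and a pooled rerun omitting the likely driver. Any verified pseudogenes in a supposedly intensified group should prompt a search for mixed regimes or alignment errors. Families without a significant result should be described as inconclusive.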